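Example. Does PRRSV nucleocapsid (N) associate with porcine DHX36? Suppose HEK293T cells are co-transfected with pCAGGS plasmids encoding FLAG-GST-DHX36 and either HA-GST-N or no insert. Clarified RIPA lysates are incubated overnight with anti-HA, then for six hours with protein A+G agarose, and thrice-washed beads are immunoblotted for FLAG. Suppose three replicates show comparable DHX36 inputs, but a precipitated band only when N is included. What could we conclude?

Both proteins carry GST, and GST forms stable dimers. When the two fusions are made in the same cell, HA-GST-N can pair with FLAG-GST-DHX36 through the tags alone, and such dimers can be expected to survive RIPA lysis and three washes. Anti-HA would then bring down FLAG even if N never touched DHX36.

The empty vector cannot distinguish these explanations, because it removes the bait's GST along with N. It shows only that the DHX36 fusion does not stick appreciably to the antibody or beads. Comparable inputs and three consistent replicates would be expected either way.

We can therefore conclude that the two fusion proteins co-precipitate, but not that N associates with DHX36. Repeat the experiment with HA-N and FLAG-DHX36 lacking GST, and test HA-GST alone against FLAG-GST-DHX36 to see how much the tags contribute. A band that persists without GST would support an association. Since both proteins bind RNA, RNase treatment would then help show whether RNA bridges them.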